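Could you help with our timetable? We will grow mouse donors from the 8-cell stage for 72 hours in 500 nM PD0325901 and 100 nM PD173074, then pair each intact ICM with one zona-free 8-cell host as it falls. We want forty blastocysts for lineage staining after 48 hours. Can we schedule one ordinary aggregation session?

A late graft meeting its host at an arbitrary angle can upset a schedule, because an exposed epithelial face may never get covered, probably by blocking the spread of another epithelium. Untreated E4.5 ICMs must therefore have their primitive endoderm placed against the blastomeres. Otherwise it stays outside in place of trophectoderm, and the embryos can implant but fail before term.

That requires an endoderm layer, and your inhibitors prevent one from forming. Your ICMs will be epiblast only, and these reliably give normal blastocysts with host-derived endoderm. Book the single session, allow your usual spares for handling losses, pair them as they fall, and stain two days later.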